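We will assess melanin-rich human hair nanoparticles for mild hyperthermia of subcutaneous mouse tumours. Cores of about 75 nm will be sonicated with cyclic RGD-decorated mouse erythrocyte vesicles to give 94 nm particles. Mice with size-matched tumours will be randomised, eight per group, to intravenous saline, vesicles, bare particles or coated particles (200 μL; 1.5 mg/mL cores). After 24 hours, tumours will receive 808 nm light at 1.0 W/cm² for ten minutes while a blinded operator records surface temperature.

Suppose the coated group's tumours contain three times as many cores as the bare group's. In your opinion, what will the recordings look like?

If the comparison misled despite sound controls, one unseen cause could be a coat that changes heat production per core, which vesicles alone would not reveal. However, a membrane roughly 10 nm thick barely absorbs at 808 nm, and melanin still converts almost all absorbed light to heat. Any change should be small beside a threefold difference in loading.

Another possibility is that absorption saturates, hiding the extra cores. Each mouse receives 300 μg, so a few percent of the dose per gram gives roughly 5–20 μg per gram of tumour. That should absorb only a modest fraction of the light over several millimetres, leaving additional cores able to add heat.

The recordings should therefore rise quickly for a few minutes and approach plateaus, with coated particles hottest, bare particles intermediate, and saline and vesicles nearly overlapping. Tissue itself absorbs light, so only the warming above saline should approach a threefold difference, reduced somewhat by attenuation and increased blood flow. As a rough illustration, if saline rises by 4°C and bare particles by 7°C, coated particles should rise by about 11–13°C. Actual values depend on absolute uptake and beam size, and temperatures at depth may differ.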